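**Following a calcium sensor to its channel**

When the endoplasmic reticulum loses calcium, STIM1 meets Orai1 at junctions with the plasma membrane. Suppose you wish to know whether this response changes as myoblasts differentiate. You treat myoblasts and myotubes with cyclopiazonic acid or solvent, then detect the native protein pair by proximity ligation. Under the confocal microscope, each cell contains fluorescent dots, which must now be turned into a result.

Emptying the stores may make dots more plentiful or simply larger, so a steady tally does not establish steady association. The outcome varies among laboratories, and the cause remains untested. Find out which occurs in your hands using treated and resting control myoblasts. Apply a common threshold, keep enlarged dots intact, and obtain each cell's dot number, integrated intensity and mean dot area, which is positive area divided by number. Adopt whichever separates the controls most dependably over repeated experiments. Only then compare the response between stages of differentiation.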